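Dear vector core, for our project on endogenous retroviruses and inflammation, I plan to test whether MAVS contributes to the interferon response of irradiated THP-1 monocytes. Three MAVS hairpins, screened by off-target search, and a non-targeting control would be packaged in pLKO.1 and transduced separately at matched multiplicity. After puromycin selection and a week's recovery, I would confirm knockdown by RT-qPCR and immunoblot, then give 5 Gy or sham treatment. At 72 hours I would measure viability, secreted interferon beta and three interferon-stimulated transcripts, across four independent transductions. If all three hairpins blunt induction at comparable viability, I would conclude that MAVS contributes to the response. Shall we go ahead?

Because MAVS relays the detection of unusual RNA, we need to consider what our knockdown tools look like to a monocyte. Lentiviral particles and packaging carryover can trigger innate sensors, while puromycin leaves dying cells that stimulate their neighbours. Those exposures are brief, so matched multiplicity and a week's recovery should largely deal with them. Off-target silencing is unlikely to explain agreement among three screened hairpins, and comparable viability argues against losing interferon simply through cell death.

The hairpin itself, however, does not wash out. pLKO.1 continually transcribes it from a U6 promoter, producing short, base-paired RNA that initially carries a 5′ triphosphate. Depending on its ends and how completely it is processed, that RNA can stimulate RIG-I, which signals through MAVS. Even modest stimulation could raise the levels of interferon-inducible sensors and IRF7, priming the cells to respond more strongly to irradiation. A sequence search would not detect this property.

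Does the non-targeting control cancel that effect? It carries hairpin RNA with MAVS intact, so it could remain primed, whereas all three knockdowns would lose the priming along with MAVS. Irradiation might then act through DNA sensing by cGAS and STING, yet give a smaller response in every knockdown. We would see your predicted result even if MAVS contributed little in ordinary THP-1 cells. Sham samples help, but since all are transduced, they cannot distinguish natural baseline MAVS activity from activity the vector introduced.

I would go ahead with one addition: carry untransduced, unselected THP-1 cells through the same sham and 5 Gy treatments. If they resemble the non-targeting cells in both baseline and induced interferon readouts, we can be fairly confident that blunting shows a MAVS contribution. If the non-targeting cells run higher, we should withhold that conclusion. Priming is far from certain, but it is a credible risk that the present controls could miss.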